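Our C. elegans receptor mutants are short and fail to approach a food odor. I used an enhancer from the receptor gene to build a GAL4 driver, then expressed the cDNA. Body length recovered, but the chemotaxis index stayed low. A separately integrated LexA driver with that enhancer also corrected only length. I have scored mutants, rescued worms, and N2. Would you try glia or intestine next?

Run chemotaxis on worms carrying each driver alone before trying either tissue. Use animals with an intact receptor gene, no effector, and the same integrated driver dosage as in your rescues, alongside background-matched worms without it. Measure length separately.

An added enhancer fragment from the gene being studied can impair a behavior while leaving morphology untouched. Your second driver kept that fragment, so it may simply have repeated an artifact. If both drivers lower chemotaxis alone, the low rescue scores cannot implicate another tissue. A different enhancer in the same vector, at the same site if possible, helps exclude vector effects.

Next, reach the same neurons using an enhancer from an unrelated gene. Verify the overlap and check that this driver leaves chemotaxis intact. Then use your existing cDNA effector in mutants free of the original drivers. Full recovery, backed by a matching knockdown defect, supports action in the newly targeted cells.

This concern rests on limited fly evidence. If your drivers are harmless, other tissues are reasonable candidates, as are dose, timing, isoform, and background.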